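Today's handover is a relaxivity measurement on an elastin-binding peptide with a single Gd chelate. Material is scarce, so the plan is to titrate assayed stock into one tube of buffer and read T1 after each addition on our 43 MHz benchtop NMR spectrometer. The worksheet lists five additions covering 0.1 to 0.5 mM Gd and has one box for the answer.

One box assumes that r1 stays fixed as I add stock. If the peptide self-associates, slower tumbling could make later additions inflate the slope without visibly bending such a short line. I cannot know without checking.

I will stretch the titration from 0.02 to about 2 mM, repeating the buffer and earliest readings. After each addition, I will work out r1 = [1/T1 − 1/T1(buffer)]/c, using seconds and volume-corrected mM Gd. Only if these agree within error will I enter one number. If they climb, I will attach them all with their concentrations and mark any dilute plateau as the unassociated value.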